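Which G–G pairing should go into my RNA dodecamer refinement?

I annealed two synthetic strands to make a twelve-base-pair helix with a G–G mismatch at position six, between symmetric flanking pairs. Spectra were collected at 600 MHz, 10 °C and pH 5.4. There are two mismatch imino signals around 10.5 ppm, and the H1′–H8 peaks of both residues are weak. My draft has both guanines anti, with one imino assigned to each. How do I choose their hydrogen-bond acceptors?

**Best answer:** Your observations also fit a Hoogsteen pair flipping between syn–anti and anti–syn, and that is the better starting point. Remove the anti restraints for now. Flipping can broaden the normally intense syn H1′–H8 peak until it passes for anti.

Only one imino needs an acceptor in this model. It appears upfield because it binds a carbonyl, while the other is exposed but remains detectable in your cold, acidic sample. Given your symmetric flanks, the peaks represent the anti and syn states, and each contains signal from both guanines.

I would proceed in this order.

1. Connect the anti imino to the syn O6 and the anti amino group to the syn N7. Give the syn imino no partner.
2. Check for extra iminos at positions five and seven, and for widened aromatic or NOESY signals. Discard distances calibrated from widened peaks.
3. Remake one strand with N1-methylguanosine at the mismatch. This is the key experiment: unable to donate an imino bond, that residue settles into syn and holds the pair in one orientation. Another option is 8-bromoguanosine, which prefers syn.
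4. Collect an aromatic carbon–proton correlation spectrum. Expect a syn C8 around 4 ppm downfield of your stem's anti guanines, backed by an H1′–H8 NOE close to the cytosine H5–H6 reference. C1′ may stay unshifted even in a syn RNA residue.
5. Compare iminos with the original dodecamer. Loss of the syn signal, with little movement of the anti signal or any other, indicates that you captured an existing state. Changes throughout the helix mean you may have forced a new one.
6. Refine the two orientations independently. Let the syn residue adopt trans α and γ with a C3′-endo pucker, and do not compress C1′–C1′ to the purine–pyrimidine Hoogsteen value.

Crystal structures and other NMR work support this geometry, but experience with trapping is limited to a few short duplexes. Let your own carbon shifts and imino comparison decide.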